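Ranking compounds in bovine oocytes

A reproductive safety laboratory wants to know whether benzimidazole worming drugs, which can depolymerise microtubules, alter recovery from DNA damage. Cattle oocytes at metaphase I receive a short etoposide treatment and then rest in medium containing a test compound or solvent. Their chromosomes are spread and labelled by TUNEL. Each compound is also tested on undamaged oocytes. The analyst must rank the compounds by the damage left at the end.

Most analysts would first rank the dimmest group as best repaired. That could reward the most disruptive compound. Damaged mouse oocytes recovering in nocodazole develop disorganised bivalents that label poorly despite persisting breaks. Whether cattle oocytes and these drugs behave alike needs checking, and compound-only controls cannot settle it, because the change requires damage as well.

Score cruciform bivalents in every damaged, recovered group before ranking. Where shape differs from the solvent group, suspect under-detection and rank by comet assay, which does not depend on enzyme access. Accept improved repair only when comets confirm it.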